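To decide whether a mutant of the cancer protein EWS/FLI still activates genes, researchers attach its target DNA repeat to a reporter. A mutant that barely registers there can work well on the complete promoter, possibly helped by neighbouring factors.

To identify a nanobody's target, researchers blot candidate proteins individually. Yet histones H2A and H2B can each test negative and react when loaded together, probably by pairing on the membrane. Both methods miss activity by offering an incomplete target.

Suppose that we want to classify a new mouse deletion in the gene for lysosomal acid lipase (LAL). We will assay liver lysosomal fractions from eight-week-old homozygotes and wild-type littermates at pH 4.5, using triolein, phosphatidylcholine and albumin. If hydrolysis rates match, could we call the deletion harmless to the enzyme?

This target is also incomplete, so activity that depends on context could be overlooked.

| Protein | Offered | Omitted |
|---|---|---|
| EWS/FLI mutant | Repeat | Surrounding promoter |
| Nanobody | One histone | Its partner |
| LAL | Triolein in phosphatidylcholine | Negatively charged phospholipids |

Here it is the healthy control that gets underrated. LAL works poorly with phosphatidylcholine alone, which favours other acid lipases, so even a complete knockout can match wild type. Equal rates would not clear the deletion.

Instead, emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). Assay both genotypes with and without the LAL inhibitor Lalistat 2 at 20 µM, and compare the activity it removes. A mutant with no functional LAL should lose almost none.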